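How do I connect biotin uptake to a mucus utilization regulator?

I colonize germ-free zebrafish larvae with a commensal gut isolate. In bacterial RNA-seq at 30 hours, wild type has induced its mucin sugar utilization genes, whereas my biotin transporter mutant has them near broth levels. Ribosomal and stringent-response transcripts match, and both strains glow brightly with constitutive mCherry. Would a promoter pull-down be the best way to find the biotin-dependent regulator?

The usual approach is to accept normal housekeeping transcripts as proof of health and start hunting for a regulator. Its flaw is that cells unable to induce anything can retain a normal-looking transcript mixture. Your mCherry could likewise have been made long ago.

Before any pull-down, add GFP under an unrelated inducible promoter and check both strains in broth. Briefly expose one batch of larvae to inducer just after colonization and a different batch at 30 hours. Include vehicle-treated fish each time to set your green threshold. Use mCherry to count all bacteria, calculate green cells divided by red cells per biological replicate, and plate gut homogenates for viability.

Compare the strains at each time. A mutant that turns green early, then stays alive but uninducible while wild type still responds, is quiescent. One that still turns green late gives you grounds to examine regulation or its position in the gut. No wild-type signal means no conclusion.

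The basis for this is narrow, just one species in macrophage culture. Clear mutant growth at 30 hours would make quiescence unlikely.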